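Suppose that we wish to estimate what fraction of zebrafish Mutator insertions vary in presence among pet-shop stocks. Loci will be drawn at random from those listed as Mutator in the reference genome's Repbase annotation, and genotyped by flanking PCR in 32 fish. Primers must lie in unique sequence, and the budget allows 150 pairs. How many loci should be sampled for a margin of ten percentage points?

A sample size calculation assumes that the list being sampled contains the things of interest. When membership is copied from a few reference specimens, one misidentified specimen can fill the list with something else. A larger sample then describes the wrong population more precisely.

Here the specimens are library consensuses, and Repbase's zebrafish Mutator entries have lacked transposase evidence for their name. The usual calculation gives about 100 loci at 95% confidence, but those 3,200 reactions could measure variation in repeats that cannot be called Mutator at all.

The eligible loci must therefore be counted after each family has been tested against the Mutator catalytic domain. Retrieve the consensuses, obtain their six-frame translations, and compare them with independent, trusted transposases, including the related hAT and P groups. Accept a family when its three DDE residues and adjoining conserved blocks align with those of Mutator, or when termini and target site duplications connect it to an accepted family. Calculate the sample size from those insertions alone. If the list is empty, order no primers, and record "none confirmed" with the original count in a footnote.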